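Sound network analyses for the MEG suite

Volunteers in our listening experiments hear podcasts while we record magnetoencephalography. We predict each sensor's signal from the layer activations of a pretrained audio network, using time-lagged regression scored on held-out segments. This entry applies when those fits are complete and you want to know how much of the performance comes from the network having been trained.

Most people first try scrambling the trained weights. That can erase stimulus information and exaggerate learning. Direct evidence is limited, so check your own control.

1. Create several default-initialized copies, because these usually preserve most input information. Keep fixed preprocessing, but load no trained weights or normalization statistics.

2. Run the identical lagged regression on the network's input, because early untrained layers should roughly equal it. If they score far lower, check for saturated or silent units.

3. Report trained minus default-initialized performance, because this excludes any damage from scrambling.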